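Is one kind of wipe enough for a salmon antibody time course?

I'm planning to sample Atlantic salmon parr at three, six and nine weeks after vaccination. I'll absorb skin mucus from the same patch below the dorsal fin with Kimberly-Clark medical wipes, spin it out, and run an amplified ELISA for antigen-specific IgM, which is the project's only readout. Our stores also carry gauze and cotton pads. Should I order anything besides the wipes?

The wipes are enough. A second material becomes necessary when the first lowers the reading for another protein you need. For example, these wipes lower complement C5 in salmon skin mucus, so someone measuring that too would have to compare materials against a control without absorbent.

You are measuring only specific IgM, for which the wipes cause no detectable loss. Gauze and cotton both lower it, so leave them in the stores. Keep to your chosen patch, as IgM reads higher at the tail than the trunk, and run the time course as planned.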